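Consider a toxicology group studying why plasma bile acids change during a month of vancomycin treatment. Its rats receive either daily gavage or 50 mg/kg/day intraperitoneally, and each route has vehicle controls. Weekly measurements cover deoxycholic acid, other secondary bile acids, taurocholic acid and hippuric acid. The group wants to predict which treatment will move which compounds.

Renal clearance suggests that injection should spare bacterial products, but that prediction is unreliable. Expect secondary bile acids and hippuric acid to decline under both regimens, usually further with gavage. Hippuric acid thus discriminates poorly between routes. A rise in taurine-conjugated primary bile acids, such as taurocholic acid, tracks gut exposure more selectively and may appear only with gavage.

Judge each regimen against its vehicle, and avoid treating injected animals as a systemic baseline when secondary bile acids repeatedly decline. The mechanism is unconfirmed, so test their feces for drug and bacterial changes.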